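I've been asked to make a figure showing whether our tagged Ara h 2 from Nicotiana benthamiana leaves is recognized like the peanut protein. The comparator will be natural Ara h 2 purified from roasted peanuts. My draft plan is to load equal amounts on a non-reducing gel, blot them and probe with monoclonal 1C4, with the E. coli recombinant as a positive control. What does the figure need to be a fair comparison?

A quick run of that draft would suggest that our plant product is good and our peanut standard has gone bad. Without reductant, 1C4 sees the tagged recombinants from both hosts and misses the natural protein purified from roasted peanuts. Two positive lanes would make the empty one very persuasive, although they would say nothing about whether the natural form was detectable.

Why should it behave differently? The cause is unknown. The non-reduced protein might have an altered net charge. Or roasting or purification might leave a disulfide-dependent structure that covers the epitope. Both are only possibilities, and my choice doesn't depend on either, because reduction restores detection regardless.

Since the recombinants are also detected when reduced, I can treat all three samples alike. I'll dilute 4× SDS buffer containing 300 mM DTT to 1× with each sample and heat for 10 minutes at 95 °C. Then I'll load 2 µg per lane, transfer to nitrocellulose and use 1C4 at 1:1,000, expecting natural isoforms around 16–18 kDa. The reduced blot goes in the figure.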